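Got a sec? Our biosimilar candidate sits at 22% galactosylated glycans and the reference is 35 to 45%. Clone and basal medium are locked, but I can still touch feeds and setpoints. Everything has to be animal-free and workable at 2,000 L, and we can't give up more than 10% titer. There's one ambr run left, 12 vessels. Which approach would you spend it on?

I'd spend it on uridine, manganese and galactose in the feed. Galactose and uridine build UDP-galactose, while manganese is the transferase's cofactor. The combination scales well and often delivers the roughly 18 points you need to reach mid-range.

Taking 1 mM uridine, 2 µM manganese chloride and 5 mM galactose as one unit of cumulative addition to the culture, I'd run six pairs.

- Keep one pair as the unchanged control.
- Give one pair 4 units and split another between 2 and 8, since the response tends to plateau.
- Give one pair 8 µM manganese and 20 mM galactose, in case uridine costs you titer.
- Give one pair 8 µM manganese and replace about 40% of each glucose feed with galactose, gram for gram. Galactose can do little on top of full glucose yet work as a replacement. This doesn't hold everywhere, so compare with the previous pair, and replace less if glucose runs out.
- Give the last pair 8 µM manganese alone, the simplest change if it suffices.

Split the additions across feeds from about day 3, and leave pH and temperature alone, as their effects are clone dependent and more likely to affect titer. Specify plant-derived galactose now, because the usual material comes from milk lactose.

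Measure glycans at mid-run and harvest. If galactosylation fades late, weight the dosing later or harvest a day earlier if titer allows. Choose the lowest dose giving about 40% within your titer limit, checking that high mannose, afucosylation, sialylation and charge variants still match the reference. Before scale-up, measure background manganese in your medium and feed lots, since that variation can shift the result.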